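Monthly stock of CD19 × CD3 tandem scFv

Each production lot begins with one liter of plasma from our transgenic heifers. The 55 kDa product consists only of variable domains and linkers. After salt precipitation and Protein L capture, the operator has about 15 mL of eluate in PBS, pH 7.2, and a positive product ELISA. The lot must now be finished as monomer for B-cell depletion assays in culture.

This product has no Fc, whereas the bovine IgG that can survive Protein L capture, contrary to supplier tables, does.

1. Apply the eluate to Protein G and save everything unbound, since the resin traps IgG while product passes.
2. Verify IgG clearance and product recovery by ELISA, since removal is incomplete.
3. Run Superdex 200 and set early fractions aside, since albumin–product complexes concentrate there.
4. Choose the cleanest monomer fractions by silver staining 500 ng on nonreducing 8% gels, since even a symmetrical peak can conceal bovine kappa chains near 50 kDa.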